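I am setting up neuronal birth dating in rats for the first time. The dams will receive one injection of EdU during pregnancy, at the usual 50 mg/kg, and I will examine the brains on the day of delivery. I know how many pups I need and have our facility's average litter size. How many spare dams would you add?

Lower the dose before adding spares. Above about 25 mg/kg, a single EdU injection can be toxic enough to reduce the number of pups born, which makes the facility average optimistic. Use 25 mg/kg, where you can expect clear neuronal labeling and nearly normal litters, and budget from that average with a margin for ordinary variation. The cutoff is not precisely known, so check your first deliveries against facility records before completing the order. If they run small and staining is strong, go toward 10 mg/kg, which is still readily detectable.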